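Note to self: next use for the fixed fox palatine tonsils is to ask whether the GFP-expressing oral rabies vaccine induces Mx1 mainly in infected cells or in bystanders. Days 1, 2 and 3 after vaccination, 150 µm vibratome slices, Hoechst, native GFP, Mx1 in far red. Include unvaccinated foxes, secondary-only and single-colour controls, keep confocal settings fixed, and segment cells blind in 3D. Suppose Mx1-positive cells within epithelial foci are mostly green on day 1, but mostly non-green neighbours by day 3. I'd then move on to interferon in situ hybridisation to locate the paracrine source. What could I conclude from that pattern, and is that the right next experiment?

The green channel records cells holding enough fluorescent GFP to cross a threshold at fixation. The far-red channel records Mx1 protein, a sign of recent interferon signalling. To read the pattern as a move from infected cells to bystanders, non-green has to mean uninfected.

Much of the chain is covered. Unvaccinated foxes establish baseline Mx1 and autofluorescence, the staining controls address nonspecific secondary binding and bleed-through, and blind 3D segmentation limits misassignment between neighbours. But none shows how reliably an infected cell stays green.

Could that reliability change between days 1 and 3? GFP depends on viral gene expression, which the interferon response suppresses. An infected cell might therefore be dim by day 3 while retaining long-lived Mx1. Neighbours infected after interferon exposure might never become bright, and newly infected ones would not yet have had time. These cells would sit within the foci, exactly where true bystanders are expected. Fixed confocal settings cannot correct a biological change in the reporter.

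So the pattern would show that Mx1 is increasingly found in cells without detectable GFP. Paracrine induction is a plausible explanation, but so is restricted infection, and since each day comes from different foxes, no cell's history is observed.

Would interferon hybridisation separate them? Transcripts could appear in the foci under either explanation, and a non-green producing cell would be just as ambiguous as a non-green responding one. Infection status needs a measure independent of GFP fluorescence.

I would first use thin sections from the same day 1 and day 3 tonsils for sensitive rabies RNA hybridisation, including genomic RNA, with Mx1 and GFP immunostaining and unvaccinated tissue setting the background. If the non-green Mx1-positive cells largely lack viral RNA, call them bystanders with no detectable infection, recognising that complete earlier clearance remains possible, and proceed to the interferon probes. If many contain it, reclassify them as virus-positive and redo the comparison before spending tissue on a paracrine source.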